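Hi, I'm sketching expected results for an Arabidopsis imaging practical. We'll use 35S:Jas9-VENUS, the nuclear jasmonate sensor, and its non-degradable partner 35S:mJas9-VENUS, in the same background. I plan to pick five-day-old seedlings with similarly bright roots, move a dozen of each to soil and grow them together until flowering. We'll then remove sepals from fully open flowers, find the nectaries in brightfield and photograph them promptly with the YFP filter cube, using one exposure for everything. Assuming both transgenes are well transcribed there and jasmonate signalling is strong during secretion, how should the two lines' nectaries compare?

Let's start with what sets the brightness in each line. Both make a nuclear VENUS fusion, but jasmonoyl-isoleucine lets COI1 recognise the normal Jas motif and send the protein for degradation. The mutated motif escapes this. With good transcription in both lines and strong signalling, we should lose the sensor and keep the control.

Could the glow in our control nectaries just be autofluorescence? Floral tissue has chlorophyll, fluorescent wall compounds and, after dissection, damaged cells. To spoil the comparison, these would have to swamp a well-expressed fluorescent protein concentrated in nuclei. A standard YFP bandpass filter rejects most red chlorophyll emission, and the remainder should appear as haze, cell outlines or damaged edges. That background should also be similar in the two lines, so it may reduce contrast but is unlikely to create a set of bright nuclei in only one. A non-transgenic flower at the same exposure would show the students what to ignore.

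We should also consider that pulling off sepals is a wound, and wounding can trigger sensor degradation within minutes. Here, though, we are assuming that signalling is already strong, so there should be little sensor left to lose, and the control is resistant. Prompt imaging keeps the effect small, and it cannot reverse the comparison. It would matter more if we were trying to prove that secretion alone caused the loss.

So we should sketch mJas9-VENUS nectaries with clear yellow-green nuclei, and Jas9-VENUS nectaries with faint or undetectable nuclei, both over a similar weak background. We can set the shared exposure on the mJas9 line, just below saturation, and score nuclear signal above the surrounding tissue. The dimmer Jas9-VENUS nectaries are the expected readout of strong jasmonate signalling.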